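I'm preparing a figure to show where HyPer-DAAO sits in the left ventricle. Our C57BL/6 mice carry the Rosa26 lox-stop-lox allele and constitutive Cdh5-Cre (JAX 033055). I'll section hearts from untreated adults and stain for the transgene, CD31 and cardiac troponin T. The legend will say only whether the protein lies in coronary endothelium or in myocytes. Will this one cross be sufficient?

Yes. This driver also targets nodose and lumbar dorsal root neurons, so you would need a Tie2-Cre comparison if you activated the enzyme in mice and blamed a cardiac change on vessels. Your figure only locates a protein in marker-identified cells of untreated hearts, and neuronal expression cannot alter that answer.

Take confocal sections, set background using Cre-negative littermates carrying the allele, and score signal in CD31-positive vessel profiles and troponin-positive cells. Expect labeled endothelium and no detectable myocyte expression. Go ahead with the mice you have.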